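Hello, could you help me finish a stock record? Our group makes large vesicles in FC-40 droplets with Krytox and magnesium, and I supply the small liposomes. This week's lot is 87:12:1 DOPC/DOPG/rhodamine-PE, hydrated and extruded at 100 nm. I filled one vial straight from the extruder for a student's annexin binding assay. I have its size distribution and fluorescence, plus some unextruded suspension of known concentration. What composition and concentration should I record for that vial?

The deciding detail is that you filled the vial straight from the extruder. Your group's large vesicles can become much richer in DOPG, because fusion in oil droplets and release retain DOPC and rhodamine-PE only about a third as well. This vial went through neither step, and hydration and extrusion should leave the proportions intact. Record it as nominally 87:12:1, with no adjustment or LC-MS pilot.

Some total lipid can remain in the extruder, so determine concentration in the ordinary way:

1. Mix the unextruded suspension well and prepare a dilution series.
2. Dissolve the standards and a sample from the vial in the same buffer and detergent, so that scattering and dye environment match.
3. Read them together, subtract the blank, and interpolate within the linear range.
4. Multiply by the dilution factor for total lipid, and then by 0.12 for DOPG.

The dye is a fair measure here because sample and standards share the same dye-to-lipid ratio. Add the diameter, buffer and date to the record, and hand the vial over.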